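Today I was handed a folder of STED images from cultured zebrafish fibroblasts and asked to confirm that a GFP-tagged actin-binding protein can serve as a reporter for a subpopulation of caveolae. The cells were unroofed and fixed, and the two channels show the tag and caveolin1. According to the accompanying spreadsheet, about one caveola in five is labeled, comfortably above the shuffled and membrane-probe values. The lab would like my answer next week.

What catches my eye is one in five with no clathrin channel. A real subpopulation could give that fraction, but so could a protein rimming the clathrin coats that caveolae often lie against. Shuffling breaks up those neighbors, and an evenly spread probe cannot mimic a rim, so the spreadsheet doesn't decide it.

I need new samples with the tag, caveolin1, and clathrin labeled on the same membranes, after checking that our clathrin antibody works in zebrafish. I'll prepare cavin1 and dynamin2 alongside as caveolar and clathrin-associated standards.

I'll judge every caveola separately for above-background signal within about 75 nm of its center, and I'll score clathrin rims too. Next I'll sort caveolae by distance from clathrin edges, splitting first at 125 nm. Since that split is untested, I'll shift it and see whether the answer holds.

I'll endorse the reporter only if it follows isolated caveolae as well and outscores chance and dynamin2. If its overlap is confined to clathrin's neighbors, I'll report it as unproven.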